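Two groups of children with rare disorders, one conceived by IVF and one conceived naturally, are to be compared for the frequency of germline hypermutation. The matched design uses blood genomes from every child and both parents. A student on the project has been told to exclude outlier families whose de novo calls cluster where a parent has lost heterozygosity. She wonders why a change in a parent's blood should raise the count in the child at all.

Question 1. Why does the child's count rise?

The caller takes the parent's blood as the parent's inherited genotype. When most blood cells lose the transmitted allele across a region, the parent appears to lack variants that the child inherited. Hundreds are then called as new, against a normal total of about 60–70, and they survive standard filtering. The loss may be a deletion or copy-neutral loss of heterozygosity.

Question 2. What traces does this leave?

The calls cluster in the lost region, and that parent's ratio of heterozygous to homozygous genotypes drops there. Many called alleles persist at low level in the parent's reads because some cells retain them. Either kind of loss leaves these traces.

Question 3. What should she do before comparing the groups?

Counting every outlier would mix parental blood changes with real hypermutation. In both groups, she should plot outliers' calls by position and exclude trios where a cluster coincides with parental loss, since those calls are probably inherited. She should also remove poor-quality trios, refit the parental-age model, and compare the frequencies of outliers from that fit.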